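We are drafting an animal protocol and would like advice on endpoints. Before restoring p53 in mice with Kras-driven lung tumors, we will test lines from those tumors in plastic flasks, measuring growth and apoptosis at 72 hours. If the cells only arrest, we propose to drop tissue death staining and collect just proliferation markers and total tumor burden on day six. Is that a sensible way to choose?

Your decision to drop death staining would rest entirely on flasks. These lines can show only slowed growth on plastic while undergoing detectable apoptosis in Matrigel, and the tumors show both responses. You could end up omitting an endpoint for something that really happens.

Add cultures embedded in 3:2 Matrigel and DMEM/F12 to the pilot. Measure death at 72 hours against vehicle in each format, with controls lacking the p53 switch, and confirm it by cleaved caspase-3 staining. Not every lab sees the same pattern, so also compare gels, washed monolayers, and monolayers plus all floating cells at 24, 48 and 72 hours. That will show whether discarded cells explain any difference in your hands.

Even the gel is an imperfect guide to tumors. Total burden is also a weak substitute for death staining, because six days of restored p53 reduces only high-grade lesions and leaves overall burden unchanged. Keep a group for TUNEL staining 24 hours after restoration, and score high-grade lesions separately.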